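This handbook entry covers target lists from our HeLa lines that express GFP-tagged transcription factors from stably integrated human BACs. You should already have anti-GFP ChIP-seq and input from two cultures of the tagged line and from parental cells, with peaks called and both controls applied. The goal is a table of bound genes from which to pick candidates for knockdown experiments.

1. **Locate the whole BAC's source interval**, using clone records, end sequences or the plateau in tagged versus parental input. Its reads align there regardless of insertion site.
2. **Count its peaks.** Compare with equally long flanking windows and with total peaks × clone length / mappable genome size. Extra copies probably magnify the background left after subtraction, and parental cells lack them.
3. **Remove all of those peaks by default.** This step matters most, because the factor's neighbors otherwise look like targets. Both cultures carry the BAC, so reproducibility is no safeguard.
4. **Learn the motif from the other peaks**, so that suspect calls cannot shape it.
5. **Reinstate only independently supported peaks**, such as distinct summits with strong matches. Scan random, equally sized windows in the interval, since common matches prove little.
6. **Check, then annotate.** The pile-up should be gone and the excluded peaks motif-poor. Record the interval, removals and reinstatements.

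This rule rests on little evidence and can lose real, motif-free sites. If local peak density and motif frequency were ordinary, a flag may suffice.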